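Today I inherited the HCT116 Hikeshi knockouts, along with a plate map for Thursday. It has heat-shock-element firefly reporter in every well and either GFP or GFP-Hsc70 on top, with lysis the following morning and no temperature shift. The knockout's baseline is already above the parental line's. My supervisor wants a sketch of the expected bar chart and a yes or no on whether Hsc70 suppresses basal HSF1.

Before drawing bars, I'll draw the cell. HSF1 goes in the nucleus. Luciferase goes in the cytoplasm. With Hikeshi gone, most GFP-Hsc70 goes in the cytoplasm too, next to an unstable client it might keep active for longer. That puts my GFP-Hsc70 bar above the GFP bar, and means the current map can't give a yes or no.

The missing condition is GFP-Hsc70 with a classical nuclear localization signal. Those are the bars I'll draw stepping downward with dose. I'll also add an export-tagged series, which should resemble the untargeted one, and a Hikeshi rescue, then photograph the GFP before lysis.

The upward bar stays in pencil, since it is an extrapolation to HCT116 and its cause is unsettled. To probe it, I'll express luciferase constitutively with and without Hsc70, apply 25 μg/ml cycloheximide for two hours, and divide treated by untreated light. A higher fraction with Hsc70 would support stabilization. My supervisor gets a yes if the nuclear construct reduces both luminescence and HSPH1 and HSPA1A mRNA.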